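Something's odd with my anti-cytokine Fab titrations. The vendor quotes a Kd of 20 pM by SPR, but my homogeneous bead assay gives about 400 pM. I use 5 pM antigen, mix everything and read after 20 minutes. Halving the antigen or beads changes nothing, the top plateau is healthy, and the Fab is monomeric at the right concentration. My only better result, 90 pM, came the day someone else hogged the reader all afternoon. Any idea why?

Your assay very likely hasn't reached equilibrium at 20 minutes, and the plate that waited all afternoon got closer.

Binding is slow at picomolar concentrations. With a typical on-rate of 10⁶ per molar per second, a 20 pM Kd implies a dissociation half-life of about ten hours. After only 20 minutes, you would need roughly 600 pM Fab to occupy half the antigen, close to what you see. Halving the antigen or beads wouldn't help, because Fab concentration sets the pace.

Set up identical titrations and read them at 20 minutes and 4, 24, 48 and 72 hours. Accept the Kd once two successive late readings agree, which may take two days. Use separate sealed plates at a constant temperature, with 0.1% BSA and 0.01 to 0.05% Tween 20 to limit adsorption, and check that the top plateau holds. If the beads deteriorate, preincubate Fab and antigen alone and add beads for a short, fixed time. Fit with the quadratic binding equation, since 5 pM antigen starts to matter near 20 pM.

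If the value settles within two- or threefold of the vendor's, I'd call that agreement, given differences in buffer, temperature and immobilisation. If the reagents won't last that long, measure the on-rate and off-rate separately and calculate Kd as off-rate divided by on-rate.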